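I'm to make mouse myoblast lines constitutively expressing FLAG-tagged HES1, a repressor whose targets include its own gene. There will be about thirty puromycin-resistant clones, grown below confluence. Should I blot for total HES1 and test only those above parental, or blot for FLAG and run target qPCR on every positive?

The first route is cheaper, but eliminates candidates on one trait before any independent test. True cases without that trait vanish together. Listeria surveys lose entire resident strains this way, by demanding DNA patterns from two enzymes when some strains yield only one.

My equivalent would be active clones whose native HES1 drops as the tagged form appears. I'd count them as failures.

Stably expressed CRY1, another self-repressor, can even fall below parental total protein with over tenfold more mRNA and stronger target repression. That evidence is thin, and probably involves losing stabilising partners, so for HES1 I only have a suspicion.

I'll take the second route and never require increased total protein. I'll keep even faint full-length FLAG positives, measure native Hes1 mRNA with primers that exclude the transgene, and choose clones that reproducibly repress it relative to empty-vector controls.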